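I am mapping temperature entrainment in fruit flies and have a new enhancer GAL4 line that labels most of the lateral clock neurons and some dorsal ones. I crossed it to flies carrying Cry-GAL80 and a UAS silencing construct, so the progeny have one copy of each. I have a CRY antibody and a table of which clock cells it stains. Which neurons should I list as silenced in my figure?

People usually list the driver's cells minus the CRY-positive ones, which can overstate what GAL80 removes. It must bind GAL4, so strongly driven cells may escape. With DvPdf-GAL4, one copy blocks the fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron, but spares the small PDF neurons despite their CRY. Your driver may differ, so build your own list. Add UAS-GFP, image your genotype alongside siblings without GAL80, and co-stain for PDF and CRY. Count any neuron with a green cell body or projection as potentially silenced, whatever your table says.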